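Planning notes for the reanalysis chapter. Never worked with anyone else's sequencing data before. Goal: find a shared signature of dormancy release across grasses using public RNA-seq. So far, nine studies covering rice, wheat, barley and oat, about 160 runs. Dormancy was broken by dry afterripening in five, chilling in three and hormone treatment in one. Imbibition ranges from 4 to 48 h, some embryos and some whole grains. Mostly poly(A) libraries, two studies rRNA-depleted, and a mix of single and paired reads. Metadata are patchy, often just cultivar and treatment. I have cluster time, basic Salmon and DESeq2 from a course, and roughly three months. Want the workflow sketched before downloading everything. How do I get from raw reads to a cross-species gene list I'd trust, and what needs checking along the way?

I'll analyze each study separately, then combine fold changes through orthologs, because pooling counts would confound biology with study. The five afterripening studies are my discovery set, with chilling and hormone treatment testing generality.

- Weeks 1 and 2 go to a sample sheet built from ENA records, papers and emails to authors. I need dormant and released samples matched for genotype, tissue and imbibition time, ideally in biological triplicate. Runs from one library get merged.

- In weeks 3 to 6, I'll pilot one study, then run the rest through fastp, Salmon (genome decoys, automatic library detection) and MultiQC. Mapping below about 60% or stray replicates on PCA need investigating. Warm afterripening may lower RNA integrity even in fully germinable seed, so I'll align a subset of reads and compare 3′ bias between groups with RSeQC. If bias tracks treatment, adjusting for it can erase real signal, so I'll favor genes that also respond to chilling or hormone.

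- Weeks 7 and 8 cover tximport and DESeq2, always released versus dormant, keeping protein-coding genes so library types compare better.

- In weeks 9 and 10, I'll group genes with OrthoFinder, taking median fold changes across wheat and oat homoeologs, since strict one-to-one matching would discard most. I'll combine ranks using one contrast per study, requiring consistent direction in at least three species where coverage allows.

The last fortnight is for dropping each study in turn, checking expected ABA and gibberellin genes, and excluding late imbibition samples, which may just report germination. If few genes survive, I'll compare pathways instead. Only studies that pass the sample sheet check get downloaded.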